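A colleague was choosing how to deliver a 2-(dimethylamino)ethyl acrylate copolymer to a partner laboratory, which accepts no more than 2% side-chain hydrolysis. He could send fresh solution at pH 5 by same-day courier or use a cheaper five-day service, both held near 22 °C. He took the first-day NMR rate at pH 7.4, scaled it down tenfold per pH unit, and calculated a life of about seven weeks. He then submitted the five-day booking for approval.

He should book the same-day courier. Acidifying this polymer gives much less protection than hydroxide concentration implies, so his calculation underestimates early loss roughly fortyfold. A slower phase follows after about a day, but by then most of his allowance is spent.

The conservative limit is −ln(1 − L)/k1, where L is the permitted loss and k1 is the initial rate constant at the shipping pH. Taking 0.016 per day as a starting estimate gives about thirty hours from dissolution. He should verify that rate with several first-day spectra of the shipping formulation.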